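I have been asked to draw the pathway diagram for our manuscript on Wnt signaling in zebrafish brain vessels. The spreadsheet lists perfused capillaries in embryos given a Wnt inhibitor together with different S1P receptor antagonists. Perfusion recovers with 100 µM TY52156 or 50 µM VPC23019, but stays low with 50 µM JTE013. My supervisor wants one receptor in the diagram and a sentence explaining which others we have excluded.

The natural first move is to find the target shared by the two effective drugs on their datasheets, draw S1pr3, and exclude S1pr2 because JTE013 did nothing. But those are mammalian assignments. At our doses in zebrafish, TY52156 seems to act selectively on S1pr1, while VPC23019 appears to inhibit all of S1pr1, S1pr2, S1pr3a and S1pr5a. Their overlap points to S1pr1. JTE013 cannot exclude S1pr2, since this dose does not even reverse that receptor's overexpression phenotype.

These profiles are inferred from sparse phenotypic evidence, so I want our own check. I will overexpress each zebrafish receptor separately by injecting mRNA at the one-cell stage, beginning with 150–300 pg for s1pr1, 20 pg for s1pr2, and 300 pg for s1pr3a or s1pr5a. Once the defects are repeatable, I will test every drug against every receptor from 5.5 to 24 hours after fertilization, looking for fewer affected embryos than with vehicle.

For now, I will pencil in S1pr1 and omit the exclusion sentence. The arrow becomes solid if the panel agrees and s1pr1 knockout also improves perfusion under Wnt inhibition.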